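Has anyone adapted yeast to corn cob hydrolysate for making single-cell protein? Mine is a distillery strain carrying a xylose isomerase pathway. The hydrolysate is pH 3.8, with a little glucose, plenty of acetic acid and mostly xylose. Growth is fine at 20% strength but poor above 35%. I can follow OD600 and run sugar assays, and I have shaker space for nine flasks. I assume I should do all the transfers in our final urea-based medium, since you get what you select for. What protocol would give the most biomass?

You only select for what the cells actually do between transfers. They generally use glucose, then acetate, then xylose, and a poorly fed culture can stop before the third course. Using urea throughout could therefore give you a hardy strain that wastes your main sugar.

Put about six of your nine flasks on 10 g/L yeast extract so that they can reach high density and feed on xylose each round. That proportion is sensible but untested. For the other three, use 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, trace elements and vitamins.

Start at your comfortable 20%. Supplement with 20 g/L xylose until you reach 30% hydrolysate, then with 10 g/L up to 50%. The pH climbs as acetate disappears, so buffer these flasks with 50 mM potassium hydrogen phthalate.

Inoculate every passage at no more than OD600 0.1, particularly in the early weeks. Heavy inocula can ride out inhibitors with no heritable improvement. Transfer when the curve levels off, and assay to confirm that the xylose has gone. Any line that repeatedly ends low with xylose remaining should get a yeast extract branch. Once lag and final density stop getting better, raise the hydrolysate, heading for roughly 90%.

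Now bring back the cheap medium. Pick several colonies per line and grow them in concentrated hydrolysate with urea and minerals. Some from the rich flasks may consume xylose well without extract, while others will struggle. Keep those with the least xylose left and the most biomass, even if they start a bit later. Use real hydrolysate, because isolates that fail in it can still grow on pure xylose.

This advice rests on little evidence, from a different feedstock, and nitrogen shortage is not a proven explanation. If your urea flasks finish their xylose, you may not need extract. Verify any vitamin-free recipe separately, and retest tolerance after adding any further pathway.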